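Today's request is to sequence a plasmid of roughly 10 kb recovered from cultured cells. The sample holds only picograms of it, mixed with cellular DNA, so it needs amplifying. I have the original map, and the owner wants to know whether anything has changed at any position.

On circles this size, PrimeSTAR GXL with inward-facing primers spanning about 130 bp yields the whole circle plus that overlap, despite the competing short product. Outward primers work only slightly better and overwrite their binding sites, whereas this product retains an internal copy of each.

So I will use a nonoverlapping inward pair, gel-purify the long band and sequence it, calling each site from reads that continue beyond its primer's 5′ end. Variant recovery there has not been directly tested, so mixed calls will need an independent PCR.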